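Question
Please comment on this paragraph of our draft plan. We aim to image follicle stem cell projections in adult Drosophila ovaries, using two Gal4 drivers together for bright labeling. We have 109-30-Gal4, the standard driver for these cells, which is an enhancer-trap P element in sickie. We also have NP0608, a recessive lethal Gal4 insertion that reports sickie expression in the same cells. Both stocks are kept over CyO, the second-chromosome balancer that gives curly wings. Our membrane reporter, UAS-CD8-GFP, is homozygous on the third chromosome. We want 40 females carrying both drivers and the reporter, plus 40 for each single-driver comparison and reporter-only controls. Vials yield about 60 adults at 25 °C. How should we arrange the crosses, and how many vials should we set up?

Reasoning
The natural route is to put one driver on each second chromosome and collect straight-winged females. Since CyO homozygotes die, a cross between balanced drivers should give one third straight-winged adults, or about ten useful females per vial.

That arithmetic assumes the drivers are viable together, which is usually safe because they sit in unrelated genes. Here, though, 109-30 is inserted in sickie, and NP0608 reports the same gene, so it probably sits there too. NP0608 is recessive lethal, and keeping 109-30 over CyO hints that it may also be harmful. Your experimental female could therefore have both copies of sickie disrupted. She might die, or survive with altered projections in the very cells that express it.

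This is a real risk, though far from certain, since the lethality could lie elsewhere on the chromosome or 109-30 could leave the gene functional. Healthy balanced stocks cannot settle it, because CyO supplies a good copy. Extra vials would not overcome lethality, and recombining such close insertions onto one chromosome would be impractical. The reporter poses no comparable difficulty, as it segregates independently.

So I would first cross the two driver stocks in three vials. Among roughly 180 adults, about 60 should have straight wings, whereas lethality would leave about 120, all curly. If the straight-winged class is missing or clearly depleted, use 109-30 alone with two reporter copies for brightness.

If the ratio is normal, build a 109-30/CyO stock homozygous for the reporter and cross it to NP0608/CyO in six vials, giving about 60 double-driver females. Their curly siblings could carry either driver, so make the comparisons separately. Cross each original driver stock to the reporter in four vials, expecting 15 straight-winged females per vial, and cross the reporter to your background strain in two. Accept the double-driver projections as normal only if they match those in your single-driver comparisons, allowing for brightness.

That makes sixteen production vials, but the draft should commit to them only after the three-vial complementation cross passes.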